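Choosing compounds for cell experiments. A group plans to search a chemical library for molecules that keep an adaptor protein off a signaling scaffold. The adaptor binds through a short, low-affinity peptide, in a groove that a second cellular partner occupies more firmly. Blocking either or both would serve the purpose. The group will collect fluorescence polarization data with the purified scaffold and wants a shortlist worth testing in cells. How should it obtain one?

Build the screen around a labeled peptide from the firmer partner, and keep the unlabeled adaptor peptide as the positive control. A shortlist depends on a clear difference between bound and displaced tracer. Labeled adaptor peptide would remain largely unbound without a great deal of scaffold, leaving inhibitors little signal to remove. Experience shows that labeling can cost a peptide its solubility as well.

First confirm that the labeled partner is soluble, measure its dissociation constant, and set the scaffold concentration for half-maximal binding. Next titrate in the adaptor peptide. Proceed only if it lowers polarization along a sigmoidal curve while a nonbinding peptide has no effect. The precedent is a spectrometer assay of Mif2 and Ame1 binding yeast Mtw1-Nnf1, and a new screen requires its own validation.

A substitute tracer can miss compounds selective for the adaptor, but this group does not require selectivity. Because displacement does not prove identical contacts, test each hit against the adaptor itself, for example by pull-down. Send the compounds that block it on to cells.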